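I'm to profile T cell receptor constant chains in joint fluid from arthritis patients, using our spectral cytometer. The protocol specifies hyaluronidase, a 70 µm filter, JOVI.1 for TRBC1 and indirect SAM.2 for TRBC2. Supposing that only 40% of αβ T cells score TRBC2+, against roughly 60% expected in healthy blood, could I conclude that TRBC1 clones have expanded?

I'd be inferring more of one population from less signal for another. Yet cells too faintly labelled to count produce the same shortfall as cells that are absent. Anti-TRBC2 reagents aren't equivalent, and SAM.2 can undercount enough to invent this expansion. Rescaling to single positives wouldn't recover the lost cells. Experience varies among labs, so for joint fluid on our instrument I must check.

I'll co-stain several healthy donors first, gating live CD3+TCRγδ− singlets and looking for two clear clusters with no more than about 3% double negatives. Many more, beside a crisp TRBC1 population, would send me to try JX1.1.

Subtracting TRBC1 from the total is only for healthy cells with two clean peaks. Patient samples can give false dim subsets, and activated cells can lose surface receptor. I'll interpret only a validated dual stain, with double negatives kept in the denominator.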